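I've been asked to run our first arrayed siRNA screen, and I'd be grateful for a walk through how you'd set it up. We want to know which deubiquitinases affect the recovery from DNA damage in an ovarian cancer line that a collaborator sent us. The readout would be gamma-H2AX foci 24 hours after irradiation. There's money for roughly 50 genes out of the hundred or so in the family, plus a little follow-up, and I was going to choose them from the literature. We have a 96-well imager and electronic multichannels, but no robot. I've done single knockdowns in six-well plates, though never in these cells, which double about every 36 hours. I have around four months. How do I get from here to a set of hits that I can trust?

I'd spend one month on the assay, one on screening and two on validation. Choose expressed genes using RNA-seq from your line, ideally two independent datasets. Cancer lines can lack even widely expressed enzymes, and siRNAs against an absent gene give only misleading negatives or off-target hits. As a rough guide, treat anything below 1 part per million of the protein-coding total as suspect, even if it has a published phenotype. Include poorly studied genes, since the literature favours rediscovery. Price a ready-made whole-family library too, as it may cost about the same as 50 custom pools.

First, authenticate the line and test for mycoplasma. Optimise reverse transfection around 10 to 20 nM siRNA, 0.1 to 0.3 microlitres of RNAiMAX and 2,000 to 4,000 cells per well, aiming for over 70% knockdown and subconfluent cells at fixation. Irradiate 48 to 72 hours after transfection. Try 2, 4 and 6 Gy, choosing a dose where control foci mostly resolve by 24 hours but persist after LIG4 knockdown or DNA-PK inhibition. Only start screening when those controls separate reproducibly on different days.

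Use one pool per gene in the inner 60 wells, filling the edges with medium. Fifty genes leaves room for six scattered non-targeting wells, three repair controls and one PLK1 well, where death confirms delivery. Stamp duplicate irradiated plates and an unirradiated partner from a master plate, and do three independent runs, changing the layout between them.

Image at least 500 nuclei per well at 20x or 40x with fixed analysis settings. Record foci per nucleus, cell number and DNA content, and add an EdU pulse if you can, because cell cycle shifts readily masquerade as repair defects. Score pan-nuclear staining separately. Normalise within each plate, and set your threshold beforehand, for example three standard deviations from non-targeting controls in at least two runs. Flag genes that halve cell number or raise foci without irradiation.

Retest the best five to eight with four individual siRNAs, requiring at least two to give both knockdown and phenotype. Check the raw Cts in your own control cells, since percentage knockdown means little near background. Add a one-hour time point to distinguish more initial damage from slower recovery. Confirm your top one or two by siRNA-resistant rescue, or CRISPR if cloning is slow, then clonogenic survival.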